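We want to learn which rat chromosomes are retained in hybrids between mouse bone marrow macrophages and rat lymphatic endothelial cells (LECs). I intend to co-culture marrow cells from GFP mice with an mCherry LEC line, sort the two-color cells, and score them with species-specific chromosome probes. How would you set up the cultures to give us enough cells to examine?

Run the co-culture without serum after attachment, because the customary 10% FBS leaves few candidates to sort. In BSA medium, differentiated mouse marrow cells can bring the double-positive share to about a tenth of LECs, although that may not hold for every rat line.

Fresh marrow gives little signal, so differentiate it on fibronectin with CSF-1 for three days. Give the attached cells three more days with CSF-1 plus IL-4, using each cytokine at 10 ng/mL.

Seed 50,000 of each partner per well of a 12-well plate in 1 mL DMEM with 10% FBS. Next morning, rinse three times with DPBS and change to serum-free, low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA. Harvest five days later.

A macrophage that has eaten a dying LEC could carry both mCherry and rat DNA. Before sorting, therefore, compare the two media once, including LEC-only wells. Count live LECs and two-color cells, and view 50–100 of the latter with Hoechst. If BSA raises their number, and most have several intact nuclei with both proteins filling one cytoplasm, sort from BSA wells for your chromosome work.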